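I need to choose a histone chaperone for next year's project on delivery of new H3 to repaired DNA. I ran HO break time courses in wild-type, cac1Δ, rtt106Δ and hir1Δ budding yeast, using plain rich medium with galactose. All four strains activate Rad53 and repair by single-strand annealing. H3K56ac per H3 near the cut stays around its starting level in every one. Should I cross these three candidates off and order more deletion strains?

Your wild type shows no rise, and nothing in your medium inhibits sirtuins. You therefore have no signal for a mutant to lose. These enzymes apparently clear K56 acetylation from freshly repaired chromatin before ChIP can register it, even when Rad53 is activated. Normal delivery and failed delivery can both give the curves you have, so keep all three candidates.

1. Establish a positive signal in wild type first. Run it with and without 25 mM nicotinamide, supplied ahead of reassembly and for the rest of the experiment.
2. Quantify cutting and repair in each flask, and harvest at short intervals as product emerges. Nicotinamide reveals only a transient pulse, which a final time point may miss.
3. Pull down H3K56ac and total H3 from the same lysate. Measure both about 0.6 kb from the HO site and at an unbroken locus.
4. Work out R = (H3K56ac IP/input)/(H3 IP/input), scaled to the value before cutting. Keep the two loci on separate plots, because the drug can shift acetylation globally. You want a treated peak at the break that the control locus does not match.
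5. Compare Rad53 phosphorylation with and without drug to catch any checkpoint change.
6. If no peak appears, test the nicotinamide by bulk H3K56ac immunoblot and the antibody against an rtt109 deletion. Consider whether transcription near your primers is raising the background.
7. Once wild type works, repeat the paired design in replicate for each mutant. Time the harvests by each strain's own repair, or a delay could pass for a delivery defect.

Favor a candidate whose deletion reduces the treated peak despite comparable repair and bulk acetylation, particularly if total H3 also recovers poorly. You can examine H3 recovery in your existing data today. Chaperones can substitute for each other, so a normal peak does not exclude a role. The expected pulse rests on one break system in one background, so let your own wild type set the standard.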